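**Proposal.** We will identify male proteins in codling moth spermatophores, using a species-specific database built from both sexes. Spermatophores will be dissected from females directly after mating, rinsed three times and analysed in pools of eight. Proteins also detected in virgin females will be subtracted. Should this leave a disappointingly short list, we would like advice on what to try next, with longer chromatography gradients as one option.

**Review.** Poor database coverage would be most people's first concern, but yours represents both sexes of the right species.

I am more concerned that two contributors are allowed to mix and are then separated on paper. Subtraction removes whatever they have in common, including real products of the one you want. Your list could therefore be short because proteins made by both sexes were deleted, and deeper analysis would not restore them.

Try reducing the contact. In *Spodoptera exigua*, the spermatophore does not have to be recovered from the female: a male separated five minutes into copulation completes it alone. Nobody knows why, and codling moths may differ. Ease several pairs apart at five minutes, keep the males alive, and compare anything they produce with natural spermatophores. If they stop, stay with immediate dissection and report shared proteins as unassigned.

If they finish, freeze the specimens promptly, extract with inhibitors, and use virgin tracts of both sexes for comparison without automatic deletion. Allow semi-tryptic peptides as well, since cleavage persists in external *S. exigua* spermatophores, pointing to proteases from the male himself.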